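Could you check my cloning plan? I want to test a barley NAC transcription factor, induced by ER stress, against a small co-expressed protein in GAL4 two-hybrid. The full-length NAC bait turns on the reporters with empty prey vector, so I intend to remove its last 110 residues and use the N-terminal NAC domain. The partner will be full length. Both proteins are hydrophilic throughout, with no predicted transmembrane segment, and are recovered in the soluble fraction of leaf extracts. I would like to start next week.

Go ahead with the shortened bait. Removing a C-terminus is a particular risk when the protein is tail-anchored, as some NAC factors are. In those cases the membrane helix and its surroundings may carry the interaction, so intact fusions should be the primary test. Your proteins are soluble and have no such helix. There is no anchor to preserve, and trimming the activation region is the normal remedy for a self-activating bait.

Fuse the NAC domain to the GAL4 DNA-binding domain, and check that it no longer grows on selection with empty prey vector. If slight histidine-independent growth remains, find the lowest 3-AT concentration that suppresses it. Confirm expression by immunoblot, then test the partner on histidine and adenine selection, with empty vectors, an unrelated soluble protein and a known positive pair.

Also run the reverse orientation, with the small protein as bait after its own self-activation check. The NAC can be full length as prey, which covers any binding site in the removed region. Confirm a positive by co-immunoprecipitation from plant tissue.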